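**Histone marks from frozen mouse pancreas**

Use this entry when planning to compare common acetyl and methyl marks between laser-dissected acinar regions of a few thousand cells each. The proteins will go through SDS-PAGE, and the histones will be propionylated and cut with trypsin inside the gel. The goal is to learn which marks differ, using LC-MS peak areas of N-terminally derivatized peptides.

A hasty result could report a mark as barely detectable when part of its peptide simply went unlabeled. The solution recipe for phenyl isocyanate (PIC), 1% for 60 minutes, leaves appreciable unreacted peptide in these preparations.

1. Extract in 50%, then 100%, acetonitrile without formic acid, because acid protonates the target amines.
2. Concentrate below 3 µl, dilute to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate. This provides pH 8.5 for labeling.
3. Make fresh 5% PIC (5 µl plus 95 µl of acetonitrile) in the hood, as it is an inhalation hazard.
4. **Add 3 µl and allow 90 minutes at 37 °C.** This is the key step, since it labels more of the peptide, though not necessarily all.
5. Add 8 µl of 1% trifluoroacetic acid and desalt to prepare for injection.
6. Search N-terminal PIC (+119.0371 Da) as variable, so unreacted peptides stay visible.

Full coverage of the H3K27/K36 peptide calls for roughly 100,000 cells, so restrict this comparison to the common marks.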